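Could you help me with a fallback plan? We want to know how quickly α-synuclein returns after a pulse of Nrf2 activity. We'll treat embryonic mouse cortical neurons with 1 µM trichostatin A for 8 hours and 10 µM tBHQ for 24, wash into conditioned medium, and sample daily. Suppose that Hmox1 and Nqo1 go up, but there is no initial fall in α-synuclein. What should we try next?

Your pulse comes from a compound that the cells must also withstand. With any stimulus of that sort, the cost of exposure can eat up the gain, and turning up the dose may only increase the cost.

Cortical neurons have little antioxidant reserve. From about 10 µM, tBHQ induces the stress gene Jun regardless of Nrf2 and begins to kill them, and at 50 µM it drains their glutathione. Since oxidative stress encourages α-synuclein to aggregate, it may be neutralising what Nrf2 achieves. That explanation isn't established, but induced targets with flat α-synuclein is just what to expect from this pairing. Adding more tBHQ would cost you neurons, and might persuade you to abandon a workable project.

Change the activator, judging candidates by neuronal stress at equivalent Nrf2 activation. Set 5, 50 and 250 nM CDDO-TFEA against 1, 10 and 50 µM tBHQ for 8 hours. Use Srxn1 in astrocyte cultures to find equivalent doses, then compare Jun in astrocyte-free neurons and count survivors at 24–48 hours. You should find that 250 nM CDDO-TFEA is as active as 50 µM tBHQ with neither harm, though as an electrophile it needs that check. Given for 24 hours after trichostatin A, it lowers accumulated α-synuclein while sparing the normal pool, so use overexpressing or fibril-seeded neurons and start your washout from there.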